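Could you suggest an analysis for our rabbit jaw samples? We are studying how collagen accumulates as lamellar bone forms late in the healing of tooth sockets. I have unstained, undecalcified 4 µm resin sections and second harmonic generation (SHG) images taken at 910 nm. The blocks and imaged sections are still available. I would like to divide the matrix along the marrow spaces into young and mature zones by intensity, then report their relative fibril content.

Intensity is likely to rank those zones backwards. Expect deep, unmineralized osteoid to be brighter than neighboring mature bone, even with far fewer fibrils. Its collagen molecules seem to be ordered already, while mineral may weaken the bone's signal.

Check that both zones share a frame and that the osteoid is unsaturated. Then collect backscattered electron images from the very sections you imaged. The band is only about 8 µm wide, so a consecutive section will not do. Register on osteocyte lacunae, because osteoid may be invisible in backscatter and the outer edges may differ.

Provisionally label the bordering strip with SHG but little mineral as deep osteoid. Between rotating crossed polarizers, it should show birefringence continuous with the lamellae. Use a calcium profile to set aside the mineralization gradient, roughly 10 µm wide.

For similarly oriented neighbors, calculate (osteoid − background)/(bone − background). Expect more than one, but the evidence is limited, so check each rabbit. Assess fibril content separately by transmission electron microscopy.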